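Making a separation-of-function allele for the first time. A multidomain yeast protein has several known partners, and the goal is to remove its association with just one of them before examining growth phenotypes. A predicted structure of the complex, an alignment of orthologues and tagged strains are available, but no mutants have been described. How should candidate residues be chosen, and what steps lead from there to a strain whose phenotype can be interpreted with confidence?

Choose conserved, surface-exposed residues that become buried against this partner only.

1. Check that the interface is confidently predicted, with low interchain aligned error, and avoids other partners' sites.
2. Make five to eight variants, using charge reversals or replacing hydrophobic contacts with alanine or aspartate. Avoid core residues, glycines and prolines.
3. Screen by co-immunoprecipitation for loss of the target with other partners retained, combining mutations if singles are too weak. If a retained partner binds at several sites, test your mutant against versions of it lacking each site in turn, since one surviving contact can hide the loss of another.
4. Introduce two distinct alleles at the native locus, using a diploid if the gene is essential. Sequence, then recheck binding, abundance and localisation, including at your assay temperatures.
5. Compare independent isolates with identically tagged wild type and the deletion, if viable.

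Matching phenotypes from mutating the partner's side, or rescue by a compensatory charge swap, give the strongest evidence.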